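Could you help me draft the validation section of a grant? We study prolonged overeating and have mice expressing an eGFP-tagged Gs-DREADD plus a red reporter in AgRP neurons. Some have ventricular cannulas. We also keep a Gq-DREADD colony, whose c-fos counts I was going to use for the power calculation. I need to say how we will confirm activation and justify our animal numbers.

These two receptors leave different marks in AgRP neurons. Gq induces c-fos without detectably raising phosphorylated CREB (pCREB), whereas Gs can raise pCREB without detectably inducing c-fos. Your existing counts would therefore power the grant for an effect you should not expect.

1. Name the percentage of reporter cells containing pCREB, per mouse, as the primary outcome.
2. Collect brains from fed mice early in the light phase, two hours after intraperitoneal CNO at 1 mg/kg.
3. Budget for saline-treated receptor mice, CNO-treated reporter-only mice and a 20-hour fasted staining control.
4. Pilot pCREB to estimate the difference Δ and between-animal standard deviation σ. Request about 16(σ/Δ)² + 1 mice per arm for 80% power at two-sided 5% significance.
5. Immunostain eGFP, since functional receptor may be too sparse to see unaided.
6. Give cannulated mice 1 μg CNO intracerebroventricularly and weigh food for 72 hours, because the response can last days.

Support for this marker split is limited, so include c-fos and some Gq animals in the pilot. Absent c-fos must not be an exclusion criterion.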